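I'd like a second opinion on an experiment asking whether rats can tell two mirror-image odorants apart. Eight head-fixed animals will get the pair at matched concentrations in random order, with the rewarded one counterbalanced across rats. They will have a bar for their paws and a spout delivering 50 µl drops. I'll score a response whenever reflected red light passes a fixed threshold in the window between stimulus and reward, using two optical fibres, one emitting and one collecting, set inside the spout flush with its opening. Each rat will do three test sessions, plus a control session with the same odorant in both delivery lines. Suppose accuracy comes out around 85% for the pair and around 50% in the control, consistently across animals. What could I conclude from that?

A reflectance sensor reports anything close to the fibre tips, so I first wondered about missed licks or paws being counted as tongues. With the fibres flush with the opening, though, it looks exactly where the tongue goes, and the paws have a bar to rest on. A lick bout also gives several chances to cross threshold. Most importantly, the sensor cannot know which odorant was delivered. With random order and scoring before the reward arrives, misses and stray contacts would pull accuracy towards 50%, and could not create 85%. Even a paw movement made selectively to the rewarded odorant would mean that the rat had told the two apart.

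You could conclude that rats discriminate this pair of mirror-image odorants at the concentration tested. Chance performance with the same odorant in both lines shows that valve noise or airflow differences do not support the task, and counterbalancing excludes a simple tendency to lick more to one compound. Report each rat's accuracy across the three sessions beside its control score.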